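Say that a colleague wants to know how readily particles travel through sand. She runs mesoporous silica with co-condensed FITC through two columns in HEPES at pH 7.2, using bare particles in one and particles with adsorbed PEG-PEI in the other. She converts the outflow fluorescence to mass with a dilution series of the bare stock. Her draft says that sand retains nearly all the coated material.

Her calculation would suggest heavy retention even if every coated particle came through. In this buffer, the coating cuts brightness roughly 5 to 20 times, despite making the surface positive.

She should measure each feed's brightness and dilute each in column buffer to make its own standards. Next she should bring outflows, standards and blanks to 1 M NaOH, rock overnight, and read them together at 490 nm excitation and 520 nm emission. She can then recalculate retention from (signal − blank)/slope, using the slope belonging to each column's feed.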